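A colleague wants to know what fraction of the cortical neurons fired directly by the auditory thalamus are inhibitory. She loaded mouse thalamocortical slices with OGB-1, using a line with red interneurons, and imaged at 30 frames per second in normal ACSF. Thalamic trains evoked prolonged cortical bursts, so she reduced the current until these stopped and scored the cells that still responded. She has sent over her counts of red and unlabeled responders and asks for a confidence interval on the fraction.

The interval should wait, because these counts probably omit most of the cells she wants. The bursts are UP states, and in auditory slices they often begin at less current than short-latency spiking does. By turning down the stimulus until they vanished, she probably lost the directly driven cells too. Counting at high current in normal ACSF would also fail, since imaging cannot separate direct spikes from the far more numerous network spikes.

The evidence for this threshold order is limited, so she should run an intensity series with cell-attached recordings. Unless reliable, pulse-locked spikes appear well below the burst threshold, she should collect new maps as follows.

1. Center the field on the largest early layer 4 field potential. Monitor layer 5 throughout for sustained multiunit activity (0.5–3 kHz), which marks UP states.
2. Increase the current until four pulses at 40 Hz evoke UP states on consecutive trials in normal ACSF, and image this reference.
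3. Wash in high-divalent ACSF, with about 4 mM CaCl₂, 4.2 mM MgCl₂ and no phosphate or sulfate.
4. Confirm that the same current now evokes no UP states but an unchanged early field potential. This is the decisive check that the input survives. If bursts persist, reduce the current and retest both solutions.
5. Average at least nine burst-free trials in high divalents, counting cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms.
6. Wash out and verify that the reference returns.
7. Patch some responders, looking for latencies below 10 ms and jitter below 1 ms, and check how well imaging detects their spikes. End with CNQX plus APV to expose antidromic cells.

She can then calculate the fraction, noting that high divalents raise spike threshold and may hide some direct responders.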